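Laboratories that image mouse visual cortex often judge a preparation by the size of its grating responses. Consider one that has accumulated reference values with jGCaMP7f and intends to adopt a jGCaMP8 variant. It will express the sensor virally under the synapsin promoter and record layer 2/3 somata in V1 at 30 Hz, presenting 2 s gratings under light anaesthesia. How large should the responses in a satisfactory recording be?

The answer depends on the variant. All three of 8f, 8m and 8s respond more strongly than 7f to a single spike, but their grating peaks do not follow suit. In this preparation they are smaller with 8f, similar with 8m and larger with 8s. At the 75th percentile across all cells, expect about 0.4 times the 7f value with 8f and about twice it with 8s. An old reference thus makes healthy 8f recordings look poor and sets too low a bar for 8s.

Establish the working reference as follows.

1. Record control animals expressing the chosen variant, with the stimulus and frame rate planned for the experiments. This matching is the most important step.
2. Keep the baseline calculation, neuropil correction and cell inclusion rules used for the old reference.
3. Measure each cell's peak ΔF/F at its preferred stimulus.
4. Compute the same summary as the old reference, such as the 75th percentile across all cells, and compare the two.
5. If they disagree, first try multiplying the old reference by a new-to-old indicator ratio measured at a matching stimulus and frame rate.
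6. Identify responsive cells by a one-way ANOVA at P < 0.01 for increased fluorescence during stimulation, in place of a fixed ΔF/F floor. By this test, 8f and 7f give similar responsive fractions.

The cause of the 8f shortfall is unsettled. Sampling at 30 Hz may miss brief peaks, or the slower, more nonlinear 7f may build larger signals over spike trains. A laboratory considering faster scanning can record 8f at about 120 Hz and compare the peaks with those from every fourth frame, processing blank periods identically because noise inflates maxima. A substantial drop beyond the noise effect makes faster imaging worth trying, whereas little change rules out sampling as the main cause.

Matched calibration serves under either explanation. Accept a new recording when its summary falls within the range of controls that share its indicator, gratings and frame rate.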